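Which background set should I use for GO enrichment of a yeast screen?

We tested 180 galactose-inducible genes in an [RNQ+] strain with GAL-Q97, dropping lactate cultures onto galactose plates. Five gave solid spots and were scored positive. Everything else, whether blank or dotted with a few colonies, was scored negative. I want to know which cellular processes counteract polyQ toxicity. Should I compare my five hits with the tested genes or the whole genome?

Use the tested genes, but rebuild the hit list first. Your candidates started expressing at the same moment as Q97, which aggregates in most cells within about six hours. Slower suppressors, even Hsp104, can then leave only dotted spots. Your enrichment could therefore favor fast-acting genes and miss whole processes.

Go back to the photographs and count isolated colonies against empty vector. An excess that repeats across transformants is evidence of activity, probably through gradual loss of Rnq1 seeds.

Then rescreen, including the blanks, using fresh transformants from a single [RNQ+] stock. Split each lactate culture and give half a night in selective 2% galactose. Match densities and drop tenfold dilutions of both halves on galactose and glucose. Define hits mainly by reproducible, even growth over vector in the preinduced half. Unequal glucose spots there can reflect killing during preculture.

This has been examined for few genes, so pilot it to find an induction time that lets Hsp104 fill its spot while vector fails. Run the enrichment on hits that survive retransformation and still express Q97.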